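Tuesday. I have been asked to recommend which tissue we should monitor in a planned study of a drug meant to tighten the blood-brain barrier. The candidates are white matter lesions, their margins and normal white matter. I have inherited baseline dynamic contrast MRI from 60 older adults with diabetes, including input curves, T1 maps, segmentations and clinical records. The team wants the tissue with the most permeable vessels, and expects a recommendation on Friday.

Picking the steepest Patlak slope is tempting, but that slope, PS, is permeability times vessel surface. I could end up recommending whichever tissue has the most vessel wall. I need plasma volume, vp, beside it.

First I'll clear fluid from the lesion masks, dropping voxels with cerebrospinal fluid probability above 0.05 or T1 above 4000 ms. Then I'll fit region-averaged curves for PS and vp and compare each across tissues. There is no agreement on the direction of lesion vp, margin vp or margin PS, so I must look. Plotting PS against vp will show whether ranges overlap and trends are linear and parallel.

The central job is fitting `mmrm(PS ~ region + vp + us(region | id), data = d)` and the same model without vp. The team gets both sets of contrasts with confidence intervals, regional vp and the vp effect.

Then I'll see whether the ranking survives four checks:

- I'll split vp into personal means and regional deviations, since relationships between and within people may differ.
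- I'll add age, sex and vascular risk factors.
- I'll calculate depth from distances to cortex and ventricle, d_cortex / (d_cortex + d_ventricle), cut normal white matter into three equal-volume bands and compare lesions at similar depth. Both parameters can climb near the ventricles, where lesions gather.
- I'll refit with extended Tofts, because fitting itself may create some coupling between PS and vp.

A tissue that stays elevated is my provisional choice. But I won't discard lesions just because adjustment removes their excess. They may have fewer, wider vessels, with ample plasma and a small, leaky surface, which is exactly what the drug targets. Also, vp is noisy. If the two models disagree, Friday's memo will call the ranking unresolved and propose vessel architecture imaging, so that we can divide PS by a separate surface estimate.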